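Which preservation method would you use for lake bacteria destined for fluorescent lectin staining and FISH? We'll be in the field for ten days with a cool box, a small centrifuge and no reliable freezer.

I'd fix with formaldehyde on site, collect the cells on polycarbonate filters and store them dry. This is standard for lake FISH, and dry filters should tolerate ten days in a cool box.

1. Fix soon after sampling in 2% formaldehyde for one to two hours at ambient temperature, or overnight in the cool box. Stay under 24 hours, since overfixation reduces FISH signal. Sealed methanol-free ampoules travel well.
2. Filter onto white 0.2 µm polycarbonate with a support filter, using a hand pump at no more than about 200 mbar of vacuum. Start with 5 to 10 mL per 25 mm filter, or less for productive water. Prepare two loadings, with spares.
3. Rinse twice with 5 to 10 mL of particle-free water and air-dry completely.
4. Number the rims in pencil and pack the filters cell side up in individual dishes, inside a watertight container with silica gel. Condensation and meltwater are greater risks than brief warming.
5. Transfer to −20 °C when you return. You can cut each filter into sectors for different probes and lectins.

Drying collapses capsules and extracellular matrix, so if aggregate structure matters, also keep a wet set. Fix as above, wash by settling or gentle centrifugation, and keep cold in sterile PBS, staining promptly on return. For dense material intended mainly for FISH, fixed and washed cells in 1:1 PBS and ethanol are convenient, although ethanol can alter lectin staining. I wouldn't use the centrifuge for ordinary lake water, because small cells pellet poorly.

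Try the full sequence on local water before leaving. Do FISH first and lectins afterward, since formamide and SDS can disrupt lectin binding, and compare with a lectin-only sector to see whether hybridization removes your targets. Keep that comparison for the field samples too, even for lectins you expect to be negative, since the EDTA in many FISH wash and lysozyme buffers can strip surface glycans such as lipopolysaccharide, and fixation may not fully protect them. If you need CARD-FISH, as small lake bacteria often do, include the lysozyme and agarose embedding steps in the local trial, because both can change lectin staining.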